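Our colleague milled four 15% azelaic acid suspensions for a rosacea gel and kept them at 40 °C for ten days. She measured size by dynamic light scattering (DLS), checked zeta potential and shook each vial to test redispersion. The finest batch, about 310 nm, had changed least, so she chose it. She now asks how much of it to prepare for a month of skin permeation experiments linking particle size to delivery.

Before ordering material, she should check that this batch still consists of nanoparticles. Fine crystals dissolve preferentially and feed larger ones, faster when warm, so her favourite may be the most vulnerable. Sparse needles can escape DLS, and charge and redispersion only address aggregation and caking. She should examine all four batches, redispersed and undiluted, under an optical microscope at 200× and 500×, both fresh and after storage. Any with needles longer than 2 µm must go. Otherwise, she could attribute permeation to a particle size that no longer describes her material.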